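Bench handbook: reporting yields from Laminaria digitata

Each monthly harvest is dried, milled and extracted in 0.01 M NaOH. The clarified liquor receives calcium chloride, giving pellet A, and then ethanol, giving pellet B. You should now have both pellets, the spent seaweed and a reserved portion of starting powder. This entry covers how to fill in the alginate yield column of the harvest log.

1. Measure the sugars in pellet A before calling it alginate. Very dilute alkali frees fucoidan but little alginate, so weight alone can inflate yield severalfold or more. Wash, dry and weigh the pellet, hydrolyse a portion, and determine mannuronic acid, guluronic acid, fucose and glucose by anion-exchange chromatography.
2. Treat pellet B identically, because alginate can stay dissolved through the calcium step.
3. Hydrolyse a known alginate in parallel and divide your uronic acid values by its recovery, because hydrolysis destroys some. Measure ash too, since a pellet low in fucose may still carry salt.
4. Log each pellet's alginate yield (%) as 100 × pellet mass × summed corrected uronic acid fractions × 0.907 ÷ raw seaweed dry mass. The 0.907 removes water gained in hydrolysis.
5. Weigh and analyse the powder and spent seaweed. The pellets cannot contain more grams of any sugar than the seaweed lost.
6. Name each pellet by its measured sugars. Unanalysed A is "CaCl₂-precipitated solids, alginate content undetermined". Evidence on typical purity is too sparse to supply a correction factor.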